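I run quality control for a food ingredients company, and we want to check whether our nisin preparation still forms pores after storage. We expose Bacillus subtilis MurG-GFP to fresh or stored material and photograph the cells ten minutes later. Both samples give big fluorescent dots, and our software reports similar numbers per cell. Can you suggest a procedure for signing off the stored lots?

Counting big dots is the natural first choice, but it cannot establish pore formation. Vancomycin produces them by binding lipid II without pores, and valinomycin does so by clustering fluid membrane domains through depolarization.

Run both beside fresh nisin at nonlytic doses, and score small foci and cytosolic fluorescence separately in phase-dark cells. Fresh nisin should move MurG into the cytosol. Losing small foci without that shift resembles vancomycin, while keeping them resembles valinomycin. These patterns are only qualitative, so confirm membrane activity with DiSC3(5) and GFP-MinD, and use a direct permeability assay before certifying pores.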